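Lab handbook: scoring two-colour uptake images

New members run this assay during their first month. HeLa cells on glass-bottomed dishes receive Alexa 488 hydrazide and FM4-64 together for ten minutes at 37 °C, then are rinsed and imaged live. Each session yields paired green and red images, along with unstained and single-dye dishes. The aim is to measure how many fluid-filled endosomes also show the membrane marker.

1. Keep the ordinary warm pulse. Loading both dyes on ice is useful when a cell wall might delay them unequally and imitate sorting. HeLa cells have no wall, so both reach the membrane promptly.
2. Check background and bleed-through on the control dishes, because either can create false positives.
3. Confirm channel alignment, since an offset can split one endosome into two spots.
4. Divide two-colour endosomes by all green-positive endosomes in each cell, and report that fraction as measured, because no wall delay needs correcting.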